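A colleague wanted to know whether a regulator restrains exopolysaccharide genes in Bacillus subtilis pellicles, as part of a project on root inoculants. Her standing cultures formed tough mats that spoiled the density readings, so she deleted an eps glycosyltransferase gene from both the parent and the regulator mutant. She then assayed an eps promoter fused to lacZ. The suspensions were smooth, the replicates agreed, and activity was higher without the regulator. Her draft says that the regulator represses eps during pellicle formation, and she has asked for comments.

The draft could credit normal pellicles with repression that exists only when polysaccharide synthesis is broken. Both strains carry the eps deletion, but it cancels out only if it leaves the regulator's effect unchanged. Losing even a biosynthetic enzyme can enlarge an otherwise negligible effect.

She should measure the reporter in the parent and regulator mutant with eps intact, and rest her claim on that pair. Her two existing strains belong in the same run, with all four grown standing. She can homogenize whole cultures and check that aliquots agree. If fragments remain, she should lyse thoroughly and normalize every strain to total protein.

For each background, she should report the fold change and absolute difference, then test the interaction in a two-way ANOVA on log activity. Agreement would justify using the smooth strains under these conditions. An effect confined to them calls for rebuilding the strains and, if it persists, reporting it as background dependent. Evidence for such interactions is narrow, so only this comparison will show whether hers has one.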